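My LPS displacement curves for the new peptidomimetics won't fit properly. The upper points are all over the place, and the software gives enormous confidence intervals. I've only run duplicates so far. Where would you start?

My first suspect is compound aggregation or precipitation at the top doses, leaving the fit without a reliable plateau.

1. Plot the raw wells. If duplicates disagree, check for bubbles and poor mixing, then spin the plate briefly. If they agree but the curve dips, suspect precipitation or quenching.
2. Run the dilution series with dye but no LPS, and read absorbance at 600 nm with and without LPS. Altered fluorescence indicates dye interference, while turbidity indicates precipitation. Exclude affected doses on that basis. Detergent-like compounds can pass both checks and still dip, probably because mixed micelles with LPS quench the dye. Report such points, but fit only the rising part, without treating the peak as a plateau.
3. Repeat in triplicate with twofold steps, constant DMSO and a polymyxin B control.
4. Fit against log concentration, fixing the bottom to LPS plus dye. Fix the top only if your compounds demonstrably reach it.

If there's still no plateau, report displacement at one soluble concentration on the rising part instead of an EC50.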